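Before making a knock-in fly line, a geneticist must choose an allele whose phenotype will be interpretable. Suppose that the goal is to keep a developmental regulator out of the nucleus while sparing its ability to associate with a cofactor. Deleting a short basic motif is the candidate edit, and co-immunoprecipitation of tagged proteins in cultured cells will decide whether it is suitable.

Most people would attach a nuclear localization signal (NLS) to the deletion and accept restored co-IP as clearance. Yet tagged VIN3, overexpressed with VAL1 in HEK293T cells, passes that test even though one substitution in its motif strips away most or all co-IP while leaving it nuclear.

To examine the fly protein, substitute alanine at the NLS core's importin-tolerant third position, attach no signal, confirm nuclear residence and redo the co-IP. Failure at normal expression shows that location is not enough, and success leaves binding unsettled. Require normal binding by the purified deletion before adopting it as an import-only allele.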